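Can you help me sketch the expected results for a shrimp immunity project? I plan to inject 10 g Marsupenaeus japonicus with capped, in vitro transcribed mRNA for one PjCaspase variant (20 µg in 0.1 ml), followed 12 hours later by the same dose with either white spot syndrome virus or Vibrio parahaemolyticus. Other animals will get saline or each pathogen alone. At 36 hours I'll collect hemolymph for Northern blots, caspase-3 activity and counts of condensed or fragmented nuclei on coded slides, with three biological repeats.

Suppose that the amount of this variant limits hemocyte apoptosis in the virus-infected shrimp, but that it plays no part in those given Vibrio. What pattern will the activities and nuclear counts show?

If this variant is limiting during viral infection, translating more of it should push more hemocytes into apoptosis. If the Vibrio response bypasses it, extra proenzyme should add little there.

I did consider whether 40 µg of synthetic RNA could cause apoptosis regardless of sequence, since shrimp respond to double-stranded contaminants. To mislead you, though, that effect would need to be large and confined to virus-infected animals. Your Vibrio group gets the same RNA, so general toxicity should show there too. A noncoding transcript would tighten the attribution, but this doesn't change the prediction. Delivery is the other consideration, because a stronger Northern band can include untranslated, injected RNA. That would matter mainly if neither infection responded.

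Under your assumption, expect low caspase-3 activity and few condensed or fragmented nuclei with saline, increases in both with virus alone, and a clear further increase with virus plus mRNA. Vibrio alone may raise both above saline, but Vibrio plus mRNA should look about the same as Vibrio alone, even though the Northern signal rises in both mRNA groups. The informative result is the increment from mRNA within each infection, whichever pathogen gives the higher absolute values.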